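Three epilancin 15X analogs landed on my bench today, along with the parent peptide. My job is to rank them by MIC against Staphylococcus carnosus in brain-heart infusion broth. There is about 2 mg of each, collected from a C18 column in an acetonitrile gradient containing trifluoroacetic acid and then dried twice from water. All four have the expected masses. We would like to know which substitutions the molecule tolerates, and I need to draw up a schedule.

I should convert all four to chloride salts before any assay. That means three or more rounds of dissolving in 2 mM HCl, freezing, and lyophilizing to dryness, identical for every sample, so I am booking five days. Making and quantifying the aqueous stocks comes last.

Drying from water has left trifluoroacetate on the basic residues. Although too dilute to affect growth itself, it can raise these MICs markedly, and uneven amounts could scramble my ranking. No fold change is established, but replicate wells of reserved, unexchanged parent will show me the difference here.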